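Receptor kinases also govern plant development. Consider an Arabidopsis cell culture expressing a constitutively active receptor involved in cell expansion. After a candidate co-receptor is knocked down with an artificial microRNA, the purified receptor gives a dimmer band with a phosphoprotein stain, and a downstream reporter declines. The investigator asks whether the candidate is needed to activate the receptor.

A dim phosphoprotein band may simply contain fewer molecules. Partners can sustain receptor accumulation independently of catalysis, so knockdown may reduce a receptor whose own inactivation would increase it. SOBIR1 behaves this way in Nicotiana benthamiana, but other pairs need checking individually.

First compare receptor recovered by immunoprecipitation from equal total protein. If it has held steady or risen, shortage is excluded. If it has fallen, use cells without the knockdown and introduce a neutral construct, the normal co-receptor or a validated, untagged dominant-negative version. Crucially, tune expression until all contain similar amounts of receptor.

Purify the receptor again and stain one gel successively with Pro-Q Diamond and Sypro Ruby. The quotient of the two signals, Pro-Q over Sypro, measures phosphorylation per unit of protein. Scale the neutral control to 100%, and judge background from kinase-dead receptor.

If the variant lowers both quotient and reporter relative to the normal co-receptor, a role in activation is supported, though it may be indirect. Confirm it using ligand-stimulated wild-type receptor.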